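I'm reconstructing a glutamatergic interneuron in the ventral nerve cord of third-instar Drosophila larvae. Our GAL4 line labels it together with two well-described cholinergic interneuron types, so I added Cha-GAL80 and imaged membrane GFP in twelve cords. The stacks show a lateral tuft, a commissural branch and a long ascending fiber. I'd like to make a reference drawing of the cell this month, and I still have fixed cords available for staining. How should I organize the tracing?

Begin by finding out whose fibers these are. Cha-GAL80 can silence one cholinergic group and leave another labeled, probably because the balance of GAL80 and GAL4 differs between cells. Tracing everything green could give your interneuron a neighbor's axon.

Put all three types on your annotation sheet. Counterstain the spare cords with markers that distinguish them, and use a cord without GAL80 to learn where their somata lie. Cross off a type only when you can locate its cells and see that they lack GFP. Then list the labeled somata in each cord you trace, including other segments, since that long fiber could originate elsewhere.

Where a cholinergic type persists, trace it first from its known single-cell anatomy. The leftover branches belong provisionally to your interneuron. Leave any stretch where the cells cannot be separated unassigned.

Before finishing the drawing, confirm the tuft, the crossing and the ascending fiber's endpoint with an independent, narrower driver, checking its somata too. Any cord in which the target is demonstrably labeled alone can be traced directly.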